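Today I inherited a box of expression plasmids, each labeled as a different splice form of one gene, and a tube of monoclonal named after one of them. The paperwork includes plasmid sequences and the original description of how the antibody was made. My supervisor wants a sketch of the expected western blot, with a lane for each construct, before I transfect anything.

I'm tempted to draw one band under the matching name. But two plasmids could encode an identical protein, and another could share just enough of its tail to bind. Drawing bands for everything with the same domain is also unsafe, since the epitope might lie outside it.

So I'll translate the inserts, match old names to database entries and group duplicates. My main job is then to recover the immunogen's exact boundaries, align everything to that whole span and mark who shares each piece. Proteins containing all of it get solid bands in my sketch, and those containing some get dotted ones. Lysate and medium get separate sketches.

To settle the dotted bands, I'll transfect tagged versions individually, plus empty vector, keeping tags clear of cleaved regions. I'll image the monoclonal and a different species' anti-tag antibody in two colors. A band with only the tag color means expression without recognition, which I'll verify with a common-domain antibody.

Whichever piece all binders share and all nonbinders lack probably holds the epitope. I'd need a deletion or competing peptide to confirm that.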